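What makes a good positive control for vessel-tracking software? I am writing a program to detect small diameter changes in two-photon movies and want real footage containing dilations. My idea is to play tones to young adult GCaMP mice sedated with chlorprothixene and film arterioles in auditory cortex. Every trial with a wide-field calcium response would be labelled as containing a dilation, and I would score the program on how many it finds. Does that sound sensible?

Your labels could be wrong, and you would end up penalising the program for correctly finding nothing. Given intraperitoneally as 50 μL of 0.33 mg/mL half an hour before imaging, chlorprothixene severely suppresses tone-evoked dilation while wide-field calcium looks much as usual. That comes from individual example recordings, so the average loss is anyone's guess, and other doses may behave differently.

Label trials from the vessel itself, by having someone measure its width manually without seeing the program's output. For footage of natural responses, use habituated awake mice. If they cannot be awake, about 1% isoflurane gives dilations that are larger and later, which may make your benchmark too easy.

There is no agreement across labs on these drug effects, so try them before filming the full set. In a few mice, record the same arterioles awake, with chlorprothixene and with 1% isoflurane on separate days, noting resting width and evoked change. Then build the positive set from a condition in which your vessels visibly dilate, using the manual measurements as the reference.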